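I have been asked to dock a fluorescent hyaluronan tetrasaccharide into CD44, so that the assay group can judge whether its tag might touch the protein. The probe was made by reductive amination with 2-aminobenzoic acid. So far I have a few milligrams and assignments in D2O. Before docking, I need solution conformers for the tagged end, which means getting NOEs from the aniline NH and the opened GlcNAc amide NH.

My poses will depend on seeing both protons, so pH comes first. Textbook exchange rates would send me to 7.5 or 8, where protonation probably still broadens the aniline NH. The amide should survive higher than those rates predict. I'll favor 9.4, but since that value comes from a single compound, I'll take 1D spectra in 95% H2O from pH 6 to 10, stepping finely above 8.5. I'll run the NOESY at the same temperature, wherever the poorer signal is strongest. Before docking those conformers, I need their proton and carbon shifts to match those at pH 6.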